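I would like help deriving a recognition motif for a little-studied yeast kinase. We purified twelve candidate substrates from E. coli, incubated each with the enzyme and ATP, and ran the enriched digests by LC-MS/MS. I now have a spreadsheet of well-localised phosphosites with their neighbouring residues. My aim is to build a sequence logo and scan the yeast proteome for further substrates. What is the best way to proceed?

Proteins from E. coli can show phosphosites without any added kinase, and those sites surface only in some runs. They could supply as much as half of your alignment and distort the motif. That share is poorly established and reports conflict, so measure it for each protein. Run at least three ATP-only incubations per substrate beside three containing kinase, with identical digestion, enrichment and MS. Extract peak areas from all runs and normalise to a standard spiked before digestion. Build the logo only from sites that consistently exceed their controls by more than replicate variation.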